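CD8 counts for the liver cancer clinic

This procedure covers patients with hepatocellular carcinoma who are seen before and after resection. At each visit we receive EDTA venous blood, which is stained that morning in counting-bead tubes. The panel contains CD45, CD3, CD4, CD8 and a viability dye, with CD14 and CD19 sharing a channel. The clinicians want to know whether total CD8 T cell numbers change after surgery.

1. Read the specimen type on the label. Excluding CD14 causes trouble in liver, liver tumours and ascites, where strongly functional CD8 T cells can take it up from myeloid cells. These specimens are fresh blood, which contains very few such cells, so use the shared channel as written.

2. Block Fc receptors, stain and lyse the red cells without washing. Blocking limits nonspecific binding, and omitting the wash preserves the ratio of cells to beads.

3. Gate lymphocytes, singlets and live CD45-positive events, then exclude the CD14/CD19 channel. This clears residual monocytes and B cells at little cost to the count.

4. Count CD3-positive, CD8-positive, CD4-negative events. Divide by bead events and multiply by beads per tube over blood volume, which gives a concentration comparable between visits.

5. Refer any resected tissue to a panel with CD14 on its own. Estimates of the affected fraction in liver differ among laboratories, so it would need measuring here. The clinic counts can be released as usual.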